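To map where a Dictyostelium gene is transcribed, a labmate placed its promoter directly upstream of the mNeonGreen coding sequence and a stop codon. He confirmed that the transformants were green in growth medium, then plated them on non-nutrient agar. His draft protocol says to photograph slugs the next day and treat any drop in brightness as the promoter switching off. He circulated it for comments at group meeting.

This readout could report a shutdown that never happened. On its own, mNeonGreen has an exposed C-terminus, and in Dictyostelium that form can lose most of its fluorescence by the slug stage even while its promoter remains active. Green cells in growth medium offer no reassurance about that.

He should replace the coding sequence with Achilles and image it with 488 nm excitation and a GFP emission filter. Placing a partner after mNeonGreen is an option for protein fusions, but Achilles is the straightforward choice for a standalone reporter.

Findings differ between laboratories, so he should test for the effect in his strain. He can express each fluorophore from coaA in the same vector and image growing cells and both ends of roughly ten slugs at identical settings. After background subtraction, retention is median slug intensity divided by median growing-cell intensity. If mNeonGreen retains far less than Achilles, fading in his original line cannot be assigned to transcription. Any shutdown suggested by the new reporter should also be confirmed by measuring the gene's RNA.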